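Can one edit break two things? A bacterial small RNA may use the same bases to grip two sites on a messenger. Mutating those bases releases both. If repression needs both, a matching change at just one site rescues nothing, and the experimenter wrongly doubts the pairing.

In influenza polymerase, a substitution intended to abolish binding to RNA caps also weakens attachment to a host enzyme. The polymerase moves faster, probably partly for that reason, whereas a more selective mutant moves normally. Both experiments mislead when the damage is wider than the experimenter believes.

Exercise

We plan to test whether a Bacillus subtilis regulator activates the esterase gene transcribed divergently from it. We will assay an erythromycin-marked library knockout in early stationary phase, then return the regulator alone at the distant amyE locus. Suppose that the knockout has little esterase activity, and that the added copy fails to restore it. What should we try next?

Solution

The rescue replaces one part, on the assumption that only one was lost, but closely packed parts are easily lost together. The deletion may have entered the esterase gene or its promoter. Returning the regulator would then resemble mending one of the two RNA contacts, while the low activity, like the polymerase's speed, would exaggerate the role of the intended loss.

We cannot know this without looking. It does occur in E. coli, where Keio ΔyqhC lacks the start of the adjacent target yqhD and so cannot measure its regulation.

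Before changing the rescue construct, find the library primers' homology arms in the parent genome. Everything between them is gone. Inspect both strands for coding sequence, ribosome binding sites, promoters and regulator sites. If any belonging to the esterase is affected, make a smaller deletion within the regulator, sequence its junctions, and repeat the rescue, which should now reverse any regulatory defect.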